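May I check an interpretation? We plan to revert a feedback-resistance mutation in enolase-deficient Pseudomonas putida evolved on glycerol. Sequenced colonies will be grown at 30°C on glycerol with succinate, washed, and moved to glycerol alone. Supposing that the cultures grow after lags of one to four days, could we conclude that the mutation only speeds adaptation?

Your genotype is checked before a period of growth that could reward changing it. Whatever escapes a burden then contributes disproportionately to what you measure. Yeast surviving prolonged Cas9 cutting have mostly lost Cas9, probably because the others keep cutting and die.

Your growers might similarly have lost feedback inhibition afresh, disguising an essential mutation as a convenience.

Supplemented precultures containing the test substrate probably enrich such suppressors in E. coli, where xylose plus succinate curbs escape. In your species, that needs testing. Compare your medium with succinate plus another usable sugar, such as fructose, using eight independent colonies and the parent. Follow each for at least five days, and sequence the whole reverted gene in growers, then the genome if that gene is unchanged. Call the mutation dispensable only if growth is uniform without new mutations.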